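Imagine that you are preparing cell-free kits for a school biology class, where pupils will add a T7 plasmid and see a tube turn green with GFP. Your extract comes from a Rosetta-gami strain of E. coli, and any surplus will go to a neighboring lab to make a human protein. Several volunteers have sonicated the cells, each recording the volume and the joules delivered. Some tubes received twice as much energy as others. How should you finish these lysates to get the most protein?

You might look up the strain and treat every tube alike. But the value of run-off, a warm incubation after the first spin, also depends on how hard the cells were lysed. Even BL21 Star, which does well without it near 540 joules per milliliter, benefits near 1,070, because excess sonication costs activity and run-off brings some back. Those numbers belong to one setup, so you must find your own optimum.

Begin by dividing joules by milliliters and grouping the tubes by dose. Add DTT to 3 mM, and spin at 12,000 × g for ten minutes at 4°C. Since this strain is new to you, split each supernatant. Freeze one half now. Give the other an hour at 37°C and another spin before freezing.

Now express each protein in triplicate for twenty hours at 30°C, and compare soluble yields. Where sonication was excessive, expect the incubated half to win. At gentler doses, your two customers may disagree. In Rosetta-gami, GFP can benefit from run-off regardless of dose, while a human protein can prefer optimal lysis without it. The evidence here is slim, so repeat the preparation before filling your kits.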